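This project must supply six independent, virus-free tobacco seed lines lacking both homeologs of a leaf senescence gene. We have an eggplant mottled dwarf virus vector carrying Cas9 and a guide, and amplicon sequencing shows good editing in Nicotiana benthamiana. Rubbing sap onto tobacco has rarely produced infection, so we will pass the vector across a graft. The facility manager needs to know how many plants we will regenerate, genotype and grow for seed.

The budget depends first on graft orientation. Tobacco will be the rootstock, retaining leaves and axillary buds. Under insect-proof containment, we will heal an N. benthamiana scion onto it for seven days, then inoculate the scion. Although phloem flow suggests putting tobacco on top, rootstocks can show roughly triple the editing, probably through more extensive infection. The evidence is limited, so we will measure each homeolog in young, symptomatic rootstock leaves as indel reads divided by total reads, and culture the best leaves.

Using that frequency as the plant yield would leave us short, apparently because infected cells regenerate poorly. We will expect about half: leaves at 60% should give around 30% edited plants. Complete knockouts are rarer, so we will provisionally assume one in seven regenerants. Six founders then require 6 × 7 = 42 plants on average, and we will book space for 70.

We will genotype every copy and self all knockouts, including infected ones, whose seed should be virus-free. Lines will count only after progeny genotyping and RT-PCR confirm inheritance and virus loss.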